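Dear student,

A hurried reader takes a repeatable MRI estimate of nerve fibre radius for a correct one. Yet radii calculated from the signal's average across directions and from its variation can each repeat well and still disagree, possibly because other cells contribute signal.

Likewise, sequencing amplified RNA tails can show abundant uridine at the first position, where other methods find little. Nobody knows why, and extra reads inherit any bias in the library. In both cases, repetition leaves the method itself untested. Now to your proposal.

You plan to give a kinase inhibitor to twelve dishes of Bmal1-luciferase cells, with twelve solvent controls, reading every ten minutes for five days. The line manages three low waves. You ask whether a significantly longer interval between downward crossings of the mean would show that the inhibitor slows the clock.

Your dishes correspond to the repeated scans or reads, and downward crossings to the single method behind them. In faint rhythms, another marker can show significant shortening in those very traces, probably because successive waves differ in shape. You could publish the wrong sign with an excellent p-value.

Unlike the sequencer, you need no new preparation to check. Over hours 24 to 96, estimate period from peaks, troughs, upward crossings, downward crossings and a damped cosine fit. Test each separately, correct for the five comparisons, and show them all. Write "slows" if their directions agree, and call a lone effect tentative. If significant results oppose each other, write that no consistent change could be established.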